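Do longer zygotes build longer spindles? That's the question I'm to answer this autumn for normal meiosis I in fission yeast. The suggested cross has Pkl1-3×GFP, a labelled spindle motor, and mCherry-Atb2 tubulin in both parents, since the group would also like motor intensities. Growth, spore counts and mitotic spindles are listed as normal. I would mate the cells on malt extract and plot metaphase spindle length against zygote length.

A quick plot would pass off undersized spindles as normal ones. In fission yeast meiosis I, Pkl1-3×GFP makes the metaphase spindle shorter and keeps it in metaphase longer. None of the three listed checks reveals that. I can't assume the shortening is equal at every cell size, so adding a constant wouldn't safely rescue my slope.

What I need most is a second cross with untagged Pkl1 and the same tubulin marker.

First, I'll film about 20 zygotes from each cross on malt extract at 25°C, collecting a stack each minute for 180–240 minutes.

Second, I'll divide every length trace into assembly, the metaphase plateau and anaphase elongation. Each gets its own comparison of length and duration. One average over the whole division would hide which parts I can use.

Third, I'll count collapsed spindles and microtubules protruding from anaphase spindles. With this tag, protrusions appear in practically every meiosis I. Scoring nearby mitotic cells in both crosses will help me separate the medium from the type of division. If a one-in-ten defect matters to the plot, I'll need about 100 cells per strain.

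Fourth, I'll act on the comparison. Anything odd in both crosses sends me to the medium, the marker and whether it's just ordinary meiosis. Anything odd only with the tag rules out that phase. I could try a different tag, but it would have to go through all this too.

The intensities can still be collected, because assembly looks normal with Pkl1-3×GFP. One minute before the plateau, I'll make sum projections and divide background-subtracted, integrated GFP by the corresponding tubulin signal. I'll describe these as levels of the fusion, since normal assembly doesn't prove native abundance.

The size plot will come from the untagged cross, and I'll set up both crosses together.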